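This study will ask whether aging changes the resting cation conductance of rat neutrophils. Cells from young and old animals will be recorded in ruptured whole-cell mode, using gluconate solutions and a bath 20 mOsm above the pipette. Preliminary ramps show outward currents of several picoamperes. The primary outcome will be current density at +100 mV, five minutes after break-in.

Ordinarily this current would be scored as cationic, but dialysis can activate anion channels despite hypertonicity, and gluconate permeates them. We will therefore analyze only recordings made with 100 µM NPPB present throughout, after checking in perforated patch that it spares the cation current. Because this precaution comes from mouse and human cells, pilot rat cells of both ages will undergo a gluconate-to-chloride bath exchange, with free divalents matched and junction potentials corrected. Any rise in outward current will require better block before we compare ages.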